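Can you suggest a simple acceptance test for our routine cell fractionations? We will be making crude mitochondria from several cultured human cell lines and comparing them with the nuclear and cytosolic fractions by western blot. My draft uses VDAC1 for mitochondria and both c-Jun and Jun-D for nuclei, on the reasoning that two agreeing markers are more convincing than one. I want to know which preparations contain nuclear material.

Your two nuclear markers share the same weakness. In some cultured human cells, c-Jun and Jun-D both reside in mitochondria too, so their agreement does not establish contamination. Replace the pair with histone H3, which follows chromatin and does not package mitochondrial DNA. Keep VDAC1 to identify mitochondria, and load equal protein from each fraction. For all your lines, accept a preparation when its nuclear lane shows strong H3 and its mitochondrial lane shows VDAC1 without detectable H3.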